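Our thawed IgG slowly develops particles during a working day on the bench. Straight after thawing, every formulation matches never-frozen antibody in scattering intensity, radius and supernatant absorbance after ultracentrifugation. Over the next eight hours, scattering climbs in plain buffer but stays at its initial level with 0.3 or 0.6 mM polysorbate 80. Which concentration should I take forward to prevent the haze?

Take 0.3 mM forward, as the lowest tested dose that holds scattering at baseline. An unchanging signal can conceal heavy loss when protein precipitates during freezing and the aggregates then stop growing. Your samples, however, begin fully soluble and at their normal size, so the particles form while you are watching and the traces mean what they appear to mean.

Confirm the dose with replicate eight-hour runs, subtracting a polysorbate blank and including the plain-buffer control. Accept it if intensity and radius remain at the never-frozen values.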